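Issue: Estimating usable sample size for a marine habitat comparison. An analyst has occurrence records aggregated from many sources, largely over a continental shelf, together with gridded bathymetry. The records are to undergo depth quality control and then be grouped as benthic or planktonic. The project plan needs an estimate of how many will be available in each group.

What to expect: An allowance based on a guessed benthic share and symmetric errors can be far too small. Rejecting everything deeper than its grid cell may take around half the records that have depths, mostly in shelf waters, leaving a remainder that is only a few percent benthic. If half also lack depth, only a quarter can be classified.

Procedure: Draw a random sample and set aside entries without depth for coverage work. Pick a meaningful contour, such as 500 m, and exclude entries that exceed it while lying on its shallow side. This coarse screen may catch less than one percent and cannot predict the cell-level loss, so publish the two rates separately.

Next, define d as sampling depth less seafloor depth, both positive downward. With t set by reported depth accuracy, count planktonic (d < −t), benthic (|d| ≤ t), flagged (d > t) and unmatched entries. Preserve the flagged ones, which may be valid.

Verification: Results differ among laboratories. Base the plan on your sampled proportions, and show how they respond to changing t.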